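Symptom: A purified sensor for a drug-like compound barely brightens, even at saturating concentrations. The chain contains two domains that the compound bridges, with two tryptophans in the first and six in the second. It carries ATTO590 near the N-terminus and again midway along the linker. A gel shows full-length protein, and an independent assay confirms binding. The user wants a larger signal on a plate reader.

Likely causes: The dye at the N-terminus sits beside the domain with fewer tryptophans, which limits the contact needed for quenching. The two dyes may also quench each other whether or not compound is bound. Double labelling helps some antibody sensors, but extra quenching adds signal only when binding releases it.

Fix: Rebuild with one N-terminal dye and place the six-tryptophan domain directly after it, separated by about eight flexible residues. Leave the linker unlabelled, and try ATTO520 first.

Check: At equal sensor concentrations, read fluorescence without compound (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Include a solvent control. If Fden/F0 is near one, there is little quenching, so change the dye or its position. If that ratio is high but (Fsat − F0)/(Fden − F0) is small, work on release and do not add quenchers.

Limits: Expect modest brightening, well below Fden/F0. This advice comes from one domain pair and the mechanisms are inferred, so compare both orders if you can.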